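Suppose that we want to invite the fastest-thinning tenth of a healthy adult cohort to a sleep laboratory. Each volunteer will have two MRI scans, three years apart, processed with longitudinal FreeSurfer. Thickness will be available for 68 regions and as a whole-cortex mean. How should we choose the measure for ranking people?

One candidate is an average of different parts, and its job is to tell individuals apart. Averaging cancels errors that the parts don't share, but it also cancels real differences that they don't share.

Here the parts are regions, and the real differences are in thinning rate. Choosing the mean for its low noise would overstate how many invitees are truly fast thinners.

In healthy adults the two reductions roughly offset, so change in mean thickness is about as reliable as in a typical region, or slightly more so. For each candidate, estimate slope variance, S, from people with at least four scans over more than four years, and error variance, E, from rescans days to weeks apart. For this schedule, reliability is S/(S + E/4.5). Rankings transfer poorly, so repeat the calculation with several cohorts and choose a measure that does consistently well.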